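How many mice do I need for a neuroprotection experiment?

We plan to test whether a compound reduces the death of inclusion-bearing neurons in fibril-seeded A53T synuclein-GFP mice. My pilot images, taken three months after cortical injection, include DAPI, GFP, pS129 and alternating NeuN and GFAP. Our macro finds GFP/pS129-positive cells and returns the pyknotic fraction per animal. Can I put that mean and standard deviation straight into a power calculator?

Recount your baseline first. Your macro drops a small pS129-negative population that is often pyknotic, removing the very events you hope to prevent. How many you lose needs checking in your own images.

Detect intense, compact or flame-shaped inclusions from GFP alone, calibrating against unseeded transgenics. Then annotate nuclear condensation, pS129 and cell identity, keeping marker-negative cells. Calculate each animal's pyknotic fraction by cell type, and power on the neuronal mean and standard deviation. Consider an earlier endpoint as well: affected neurons last roughly a week, whereas astrocytes persist for months and may dominate your pilot.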